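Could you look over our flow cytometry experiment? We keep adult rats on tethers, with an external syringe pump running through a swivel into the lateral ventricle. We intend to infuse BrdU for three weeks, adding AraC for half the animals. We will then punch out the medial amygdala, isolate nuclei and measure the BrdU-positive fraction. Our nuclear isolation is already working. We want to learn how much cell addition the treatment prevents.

BrdU and AraC delivered into a rat's ventricle act mainly on progenitors near the ventricular walls. Changing the pump or counting instrument does not remove that limit, so your amygdala samples could read near background in both groups. Support for this is qualitative, which makes a check in your own setup worthwhile.

1. Reserve the line for AraC or vehicle. Give every rat daily intraperitoneal BrdU throughout treatment, at the lowest dose that labels reliably without impairing growth. Common practice is 50–200 mg/kg.
2. In a preliminary cohort, collect a periventricular hypothalamic punch alongside each amygdala punch, and process them separately.
3. Express labeled counts per fixed number of nuclei, treating them as relative. For each site, compute suppression as 1 − (AraC mean ÷ vehicle mean).
4. Continue if both sites are suppressed, and troubleshoot the line and dose if neither is. Suppression confined to the hypothalamus means AraC probably misses the amygdala's progenitors, so validate local infusion or choose another region.

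A clear BrdU-positive population after injections confirms only the labeling, so do not skip the suppression check.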